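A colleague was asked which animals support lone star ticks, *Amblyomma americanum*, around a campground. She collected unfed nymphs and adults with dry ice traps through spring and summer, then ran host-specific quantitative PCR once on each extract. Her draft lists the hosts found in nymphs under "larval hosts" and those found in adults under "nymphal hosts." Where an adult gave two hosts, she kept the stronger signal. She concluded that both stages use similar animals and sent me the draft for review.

The larval column is reasonable, because an unfed nymph has had only one meal. The nymphal column needs to change.

An adult has fed twice, and remnants of its larval meal can persist in midgut cells through both molts. In laboratory-fed *Ixodes ricinus*, the older meal can be detected roughly as often as the newer one. Since assays frequently miss meals, even a solitary host may be the larval one. Her labeling could thus create the very similarity she reports.

I recommended these revisions:

1. Relabel every adult detection "larval or nymphal meal, stage unresolved." Neither signal strength nor expected host preference can date a meal.
2. Restore the discarded second hosts, provided negative controls are clean and cross-reaction is excluded. Two hosts can be two meals. Investigate contamination or interrupted feeding when an adult has more than two, or a nymph more than one.
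3. Run the extracts in triplicate, since one aliquot may contain no template.
4. For nymphs and adults separately, divide each host's detections by all host detections, counting each host once per tick. Report these as shares of detected meals, without correcting for blood DNA content.
5. Compare shares and detection rates by trapping date. Uneven fading of host DNA can resemble a seasonal change in feeding.
6. Test the conclusion using nymphal share ≈ (A − fL)/(1 − f). Here A is the host's share in adults, L is its share in nymphs, and f is the larval fraction of adult detections. Assuming comparable cohorts and detectability, vary f widely, reject values giving negative shares, and retain only claims that hold throughout.

To identify nymphal hosts, she needs independent evidence, such as nymphs removed from animals. I also cautioned that the carryover evidence is limited, concerns another species and varies between laboratories. She should check it by testing lone star adults reared on a different known host at each stage.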